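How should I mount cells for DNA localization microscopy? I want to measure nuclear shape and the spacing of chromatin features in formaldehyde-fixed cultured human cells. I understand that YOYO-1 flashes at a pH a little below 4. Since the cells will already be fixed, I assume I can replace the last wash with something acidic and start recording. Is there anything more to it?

Yes, how fast the pH falls matters a great deal. Fixed nuclei moved straight into pH 3.6 water lose roughly 40% of their volume in ten minutes, so your spacings would be underestimated. Let an enzyme make the acid slowly instead.

Incubate permeabilized, RNase-treated cells in 12 nM YOYO-1 for 45–60 minutes and wash. Seal them in newly prepared PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose, then leave them for three to five hours while a second preparation shows the pH heading toward 3.7. Old buffer is acidic from the outset, and pyranose oxidase won't acidify or give flashes.

Illuminate near 490 nm at 1–2 kW/cm² and record when single flashes emerge, typically at a fifth of the starting brightness. Expect dense localizations, whereas direct acid gives high background and quick bleaching. Oxygen removal may account for that difference.

The much lower distortion is established for HeLa at confocal resolution. For another line or absolute sizes, compare the same nuclei's confocal volumes and EdU focus spacing before and after. Make the slow mount your default.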